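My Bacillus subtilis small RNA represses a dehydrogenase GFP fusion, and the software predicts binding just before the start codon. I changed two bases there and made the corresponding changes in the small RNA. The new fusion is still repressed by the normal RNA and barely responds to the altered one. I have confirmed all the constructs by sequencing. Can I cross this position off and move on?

The normal RNA still represses your changed fusion, which suggests that the same segment may have another landing site. Your altered RNA would mismatch there, so rescue could fail even if the predicted position is correct. Keep it for now. Mask it and search the whole leader and opening codons for other complements, including weak ones with wobble pairs. Compensate any second site alone and together with the first. Test both RNAs on every fusion, each against its own empty-vector control. If only the combined changes reverse the preference, both positions contribute.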